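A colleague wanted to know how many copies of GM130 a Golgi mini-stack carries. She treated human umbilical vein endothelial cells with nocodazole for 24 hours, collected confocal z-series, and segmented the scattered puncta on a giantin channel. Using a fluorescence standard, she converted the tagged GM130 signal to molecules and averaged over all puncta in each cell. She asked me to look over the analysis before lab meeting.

Her calibration and independent marker are sound, but the denominator needs changing. In endothelial cells, about half the puncta left by nocodazole may be stable pairs of mini-stacks. Counting each as one would make her copy number roughly 1.5 times too high. A median would not rescue it, since that can land in either population or between them.

She should deconvolve the images, keep touching pairs together, and measure each object's long axis, L. Each object then receives n = max(1, round(L/l)) stacks, where l is the single-stack length. A starting value is 0.6 μm, ideally replaced by her own electron microscopy measurement. For each cell, she should divide summed molecules by summed n over the same objects, and report the dimer fraction beside the result.

Evidence for pairing is mixed across laboratories, so she needs to test it here. Objects scored as two should be about twice as bright as singles, and a singles-only average should match the corrected figure. If they disagree, she should review the assignments and report the classes separately.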